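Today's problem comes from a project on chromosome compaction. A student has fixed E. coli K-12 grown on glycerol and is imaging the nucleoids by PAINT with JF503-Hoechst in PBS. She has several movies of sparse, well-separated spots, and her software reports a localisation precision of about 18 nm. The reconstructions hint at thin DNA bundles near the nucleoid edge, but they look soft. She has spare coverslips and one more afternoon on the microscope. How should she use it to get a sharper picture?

She should replace the PBS with Tris containing cysteamine, or MEA.

That may surprise you. In PAINT, binding supplies the blinking, so we need no switching buffer, and thiols push many dyes into dark states. But the buffer also affects brightness. Hoechst conjugates of JF503, JF549 and JF646 give more photons per frame in Tris with MEA than in PBS, while their binding times stay similar. Her probe benefits most. Expect its localisation error to shrink by about a third. Since that error scales as 1/√N for N photons, this is like doubling the signal. Recording longer in PBS would only add more equally imprecise points.

Here is the procedure. First, permeabilise the fixed cells in 0.5% Triton X-100 for 45–60 minutes and wash them.

Second, make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl. Adjust to pH 8.0 after the MEA goes in. You need no oxygen scavenger.

Third, add probe at 400 pM and work towards 800 pM, stopping before spots overlap.

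Fourth, record 10,000–15,000 frames in HILO at 1–5 kW/cm². Use exposures of 20–30 ms, because binding lasts about 20–50 ms.

Fifth, image the same cells in both buffers at identical settings, with at least three washes between them. Compare photons per frame and nearest-neighbour (NeNA) precision on unmerged localisations.

Sixth, compare event durations, since shorter events could signal induced blinking, and confirm that the localisation rate holds steady. Only then merge consecutive localisations for the final image.

Remember that the advantage belongs to the whole recipe. We do not know that MEA itself is responsible, and finding out would take a matched MEA-free control. Do not assume it carries over to living cells or other dyes. Finally, if she later adds PAmCherry, which reducing buffers can impair, she should use thiol-free 150 mM Tris at pH 8.0.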